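Measurements that funnel through the same outcome share its limitations, so their agreement can exaggerate certainty. Consider a yeast growing beside a killer strain. Clearing, death staining and colony counts may all indicate no response, although the cells have changed shape. Each asks only whether cells grow or die, and so all are blind together.

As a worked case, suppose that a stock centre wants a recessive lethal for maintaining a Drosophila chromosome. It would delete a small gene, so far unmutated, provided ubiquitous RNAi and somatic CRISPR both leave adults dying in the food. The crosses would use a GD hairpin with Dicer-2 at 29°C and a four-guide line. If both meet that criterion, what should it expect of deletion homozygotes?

They could be perfectly viable. As with the yeast, both tests depend on one crude outcome, although here it admits too much instead of too little. Many insults leave flies stuck, and RNAi boosted by warmth and Dicer-2 is especially prone to harm them. Somatic CRISPR can give the same appearance for reasons still unknown. The centre might therefore rely on a lethal that kills nothing.

The requirement must be tested in germline nulls. Sequence two independent frameshifting deletions, rear trans-heterozygotes at 29°C and at the stock-keeping temperature, and compare their numbers and mobility with controls. Invert vials before eclosion so that immobile adults are counted. Normal nulls are useless as lethals. To explain the discrepancy, repeat each treatment in null and wild-type backgrounds: protection of nulls fits genetic compensation, and persistent sickness indicates an artifact.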